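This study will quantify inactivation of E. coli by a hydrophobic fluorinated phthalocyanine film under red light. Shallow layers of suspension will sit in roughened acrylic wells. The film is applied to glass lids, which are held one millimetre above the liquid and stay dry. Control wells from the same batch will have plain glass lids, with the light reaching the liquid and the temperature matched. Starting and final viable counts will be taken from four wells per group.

The analysis will use the illuminated plain-lid wells as its baseline. An uncoated control can overstate background loss when a coating replaces the polymer that bacteria touch and reduces their adhesion. In this design the film never contacts the suspension, so both groups lose cells to the same acrylic surface. We will therefore calculate L = log10(starting count / final count) for each well and estimate the film's effect as mean L with coated lids minus mean L with plain lids. We will report this difference with a 95% confidence interval.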